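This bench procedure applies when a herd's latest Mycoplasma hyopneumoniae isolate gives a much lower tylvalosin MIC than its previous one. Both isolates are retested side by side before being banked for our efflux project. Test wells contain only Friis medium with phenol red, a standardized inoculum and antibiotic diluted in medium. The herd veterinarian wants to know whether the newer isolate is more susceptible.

1. Review the well contents, because additives can depress an MIC by slowing growth. Reserpine does this to M. hyopneumoniae at 20 µg/mL, which is why efflux assays start at 5 µg/mL. These wells contain no pump inhibitor, so proceed normally.
2. Read each isolate when its own growth control turns, since growth rates differ.
3. Record the lowest antibiotic concentration that prevents color change, as this defines the MIC.
4. Report a repeatable decrease of fourfold or more as greater susceptibility, because it exceeds the usual variation of one dilution.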